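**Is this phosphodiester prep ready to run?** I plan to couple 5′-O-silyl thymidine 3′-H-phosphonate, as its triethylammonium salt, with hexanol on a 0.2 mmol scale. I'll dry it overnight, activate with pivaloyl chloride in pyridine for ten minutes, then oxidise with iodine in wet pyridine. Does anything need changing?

**Best answer.** You are making a reactive intermediate in a solvent that can itself react. Even a modest nucleophile matters when there is a flaskful of it, provided that it has a vulnerable site to attack.

In reactive sugars with phosphorus attached through the anomeric oxygen, it does. Pyridine can expel the activated group and leave an N-glycosyl pyridinium salt, which is why those substrates get hindered 2,6-lutidine in both stages and a day to couple.

Your phosphorus is on the 3′ oxygen, however, and thymine occupies the anomeric position. The ring oxygen cannot assist departure from C3′ as it does from C1′. Run the coupling and oxidation in pyridine as written, and quench with thiosulfate.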